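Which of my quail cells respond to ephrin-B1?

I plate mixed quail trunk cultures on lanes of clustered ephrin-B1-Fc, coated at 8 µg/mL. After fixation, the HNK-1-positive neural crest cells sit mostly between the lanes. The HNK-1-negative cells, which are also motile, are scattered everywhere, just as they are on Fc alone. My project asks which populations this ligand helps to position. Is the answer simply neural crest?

Repeat the assay with 8 µg/mL and at least 40 µg/mL side by side before deciding. Crest avoidance shows that your coating is strong enough to repel crest cells. Another population might respond by stopping, and that can require considerably more ligand. Below its threshold, it would look just as scattered as yours does.

Prepare Fc controls that match each dose in molarity and clustering antibody. For each population separately, divide cell counts by lane area and calculate D_on/(D_on + D_off), where D is density. Controls should stay near 0.5, and a rise above that on ephrin indicates accumulation. Film any accumulating cells, since adhesion or attraction could produce the same picture as arrest.

If the distribution stays flat, compare a downstream signal on and off the lanes. A difference would justify more protein.

The fivefold step rests on limited evidence with mouse neurons and EphB1-Fc, where the working doses are 10 µg/mL for repulsion and 50 µg/mL for accumulation. Your cells may really be indifferent, and the titration helps you check.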